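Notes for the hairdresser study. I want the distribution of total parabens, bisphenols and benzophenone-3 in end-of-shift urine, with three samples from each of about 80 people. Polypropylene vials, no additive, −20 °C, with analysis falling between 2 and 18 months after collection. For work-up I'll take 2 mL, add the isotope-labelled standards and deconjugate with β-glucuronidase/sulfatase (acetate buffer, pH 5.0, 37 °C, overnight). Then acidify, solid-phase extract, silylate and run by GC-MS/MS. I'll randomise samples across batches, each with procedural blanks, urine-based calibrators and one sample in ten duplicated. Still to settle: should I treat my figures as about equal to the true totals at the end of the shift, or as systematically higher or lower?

These compounds reach urine mostly as glucuronides and sulfates. The overnight enzyme step converts both to the free phenols, so I measure free plus conjugated compound together. The labelled standards go in first and share the losses during incubation, extraction and silylation, which therefore cancel in the ratio. Urine-based calibrators cover matrix effects, and the blanks will show any laboratory background.

The standards can't correct for anything lost before I add them, so could 18 months at −20 °C rather than −70 °C pull the figures down? The likeliest change in stored urine is hydrolysis of conjugates, and that only moves material into the free form, leaving the total intact. A real loss would require destruction of the parent molecule. The common bisphenols and benzophenone-3 are robust when frozen in the dark. Parabens have an ester bond, but it hydrolyses very slowly at urinary pH even at room temperature, and freezing stops microbial growth. Any loss should be comparable to or smaller than assay scatter, and trivial in a distribution likely to span two or more orders of magnitude.

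I'll treat my figures as about equal to the true end-of-shift urinary totals, within ordinary analytical error (roughly 10–20%, with the duplicates giving the actual precision). Storage stays at −20 °C, and no correction factor is needed.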